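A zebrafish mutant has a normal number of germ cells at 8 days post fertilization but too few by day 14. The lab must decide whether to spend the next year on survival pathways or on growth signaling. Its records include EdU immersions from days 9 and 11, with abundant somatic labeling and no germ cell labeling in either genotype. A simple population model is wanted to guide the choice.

Start from the balance: change in germ cell number = cells added by division − cells lost. Setting the first term to zero would blame the entire deficit on loss.

But observed EdU labeling is roughly the replicating fraction multiplied by the probability that a replicating cell acquires detectable label. That probability depends on cell type. In larval germ cells it can approach zero while remaining high in soma. A zero product therefore leaves division unknown.

We need a signal independent of uptake, and phospho-histone H3 supplies one. Co-stain it with Vasa in closely staged day 10 larvae, using identical tyramide amplification for both genotypes. Through each gonad, count all germ cells, G, and those with nucleus-wide signal, P, including prophase. Then the index is 100 × P / G. Wild types may reach about half, leaving room to detect a reduction, although this index is not a division rate.

A lower mutant index without extra cleaved caspase 3 favors studying growth. Because EdU performance differs between laboratories, test yours against wild-type counts taken every second day.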